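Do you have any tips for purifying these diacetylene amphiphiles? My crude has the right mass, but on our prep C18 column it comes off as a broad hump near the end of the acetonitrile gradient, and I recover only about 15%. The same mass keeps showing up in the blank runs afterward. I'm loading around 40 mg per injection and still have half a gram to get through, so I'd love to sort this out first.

Your amphiphile is most likely aggregating and sticking to the C18, which explains the hump, losses and carryover.

1. Wash the column with 90% isopropanol at reduced flow until blanks are clean. Collect the washings, which may contain product.
2. Switch to C4 or C8, ideally at 40 to 50 °C. If you only have C18, use 1:1 isopropanol/acetonitrile as solvent B.
3. Keep the peptide charged, using 0.1% TFA for basic sequences or 0.1% ammonium hydroxide for acidic ones (on a base-stable column).
4. Dissolve in a little HFIP or DMSO, dilute, filter and trial 5 to 10 mg before scaling up.

Protect everything from light, and collect mostly blind or split the flow if your detector turns fractions blue. If recovery stays poor, repeated precipitation and ether washes may suffice for a fairly clean crude.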